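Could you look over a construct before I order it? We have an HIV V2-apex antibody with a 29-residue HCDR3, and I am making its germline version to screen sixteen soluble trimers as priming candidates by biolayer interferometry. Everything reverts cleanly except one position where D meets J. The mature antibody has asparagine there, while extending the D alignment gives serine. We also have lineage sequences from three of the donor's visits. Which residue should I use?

Possibly neither. Your construct stands in for the B cells of future vaccinees, so it should carry the residue they most often make. Your donor's lineage describes a single recombination event. In other people, trimming, nucleotide addition and the J segment's contribution may favor a third amino acid. Keeping asparagine is no safe fallback, because it could make a poor trimer look adequate.

1. Get deep heavy-chain repertoires from several HIV-unexposed donors. Precursors with such long loops can be rarer than one per million sequences, so aim for hundreds of millions or more.
2. Revert all the D and J residues that are clearly templated.
3. Write an amino acid pattern from your D motif through the J-encoded end of HCDR3, keeping the spacing and anchoring the end. Accept germline or mature residues at mutated D positions. Put a full wildcard at the disputed position, since allowing only asparagine and serine could hide the answer.
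4. Search 29-residue HCDR3s first, with no constraint on the V-D junction. Include other long loops if you get few hits.
5. Count each clonotype once per donor so that expanded clones cannot dominate. For each of the twenty amino acids, divide its count at the wildcard by the total matches.
6. Order the construct with the most frequent residue, even if you expect smaller binding signals.

Before sending the order, confirm that this residue appears in independent clonotypes from different people and still leads when each donor is removed in turn. If counts are low or nearly tied, describe the choice as uncertain.

This approach rests on one position in one antibody and has not been shown to improve human priming. Your construct will also represent just one junction and may retain mature residues elsewhere, so follow up any binding trimers with a panel of natural junctions.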